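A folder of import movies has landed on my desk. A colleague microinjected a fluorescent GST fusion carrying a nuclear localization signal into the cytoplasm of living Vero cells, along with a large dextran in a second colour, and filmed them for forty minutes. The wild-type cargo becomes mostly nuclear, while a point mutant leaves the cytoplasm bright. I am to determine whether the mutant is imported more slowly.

Could that bright cytoplasm be an artefact of the preparation? It can be in digitonin-permeabilized cells, where added cargo adheres to cytoplasmic remnants, survives washing and makes import look weak. There I would add 0.01% Triton X-100 to the transport mix and check that nuclei still excluded antibodies.

These cells, though, were injected and filmed alive. They have no extracted remnants, and no wash was supposed to clear the cytoplasm. The fluorescence outside the nucleus is cargo that remains in the cell's own cytoplasm, which is part of what I need to measure. Detergent has no job here and could harm the cells.

I will do the ordinary analysis. First I will use the dextran channel to discard cells that were injected in the nucleus or lost their contents. Then I will subtract the background of uninjected cells and calculate the nuclear-to-cytoplasmic ratio in each frame. Finally, I will compare initial slopes among cells given similar amounts of cargo. A shallower rise for the mutant will mean slower net import.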